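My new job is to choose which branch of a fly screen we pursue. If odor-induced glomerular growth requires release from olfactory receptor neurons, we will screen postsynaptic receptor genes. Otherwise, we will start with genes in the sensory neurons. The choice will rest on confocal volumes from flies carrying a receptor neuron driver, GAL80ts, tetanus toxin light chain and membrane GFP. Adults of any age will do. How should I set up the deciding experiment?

Months of screening will depend on whether these axons are healthy. Even adult-only toxin expression can damage them, so with the customary 30°C shift I could pick the postsynaptic branch merely because injured glomeruli failed to grow.

I need the mildest induction that demonstrably stops release. Anecdotes from one driver suggest that youth and warmth worsen the damage, which gives me a starting recipe without guaranteeing it. I will raise active-toxin and inactive-toxin flies at 17°C, leave the adults there for eight days, and then give about four days of odor or air at 27.5°C.

My driver might be too weak at that temperature, so I will verify the block by imaging projection neuron responses. Then I will score axons and raw volumes from coded files. Dividing by each genotype's air mean would hide a shrunken baseline.

If only the active-toxin axons look injured, I will go older or cooler and retest the block. If they look healthy only when transmission returns, I need a second silencing method. I will choose a branch only once I have volumes from intact, silent neurons.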